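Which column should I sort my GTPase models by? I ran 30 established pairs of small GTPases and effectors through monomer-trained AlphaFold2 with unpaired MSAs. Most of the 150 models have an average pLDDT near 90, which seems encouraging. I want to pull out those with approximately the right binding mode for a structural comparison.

Add a new column for interface energy. Your high averages mostly reflect well-folded chains, which misdocked models have too. Interface pLDDT and pTM are better and perform similarly, but energy separates approximately right poses from wrong ones more cleanly, probably because wrong ones often make little contact. Interface pLDDT only comes close for very accurate poses.

Remove clashes first with Rosetta FastRelax. Constrain backbone and side chains to the input coordinates, disable ramping, and enable input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips. Then sort by InterfaceAnalyzer's REF15 cross-interface energy. Roughly −16 Rosetta units or below suggests correct docking.

Favour models that also have pTM above 0.8 or mean pLDDT above about 84 within 4 Å of the partner, but keep good-energy models with unremarkable confidence.

Not every lab sees this advantage, so try it on solved GTPase complexes and adjust the cutoff to maximise sensitivity plus specificity. This is a filter for your whole pool, and it is unproven for ranking within one pair.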